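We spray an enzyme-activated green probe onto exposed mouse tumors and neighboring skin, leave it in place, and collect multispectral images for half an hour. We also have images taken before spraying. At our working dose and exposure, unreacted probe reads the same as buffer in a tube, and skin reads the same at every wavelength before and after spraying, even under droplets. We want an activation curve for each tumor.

Light from separate sources adds, so each pixel contains:

I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).

Intact probe needs its own reference when it glows with a distinct spectrum, because that light would otherwise be mistaken for activation. Here it adds nothing detectable, even when pooled on skin, so its term vanishes:

I(λ,t) = a(t)·Activated(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).

This is the ordinary single-dye fit. Take the dye spectrum from bright tumor minus its autofluorescence, and fit nonnegative weights. Sum a(t) over each tumor, subtract the pre-spray value, divide by treated area, and plot against time.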